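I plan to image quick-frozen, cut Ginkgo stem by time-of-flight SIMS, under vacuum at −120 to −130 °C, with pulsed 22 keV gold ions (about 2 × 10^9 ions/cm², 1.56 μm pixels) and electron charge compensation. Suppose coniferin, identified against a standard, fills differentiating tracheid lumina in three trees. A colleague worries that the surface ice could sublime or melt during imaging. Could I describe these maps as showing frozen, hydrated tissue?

The stage temperature is the deciding detail. At −120 to −130 °C, ice cannot melt, and its vapour pressure is only about 10⁻⁵ to 10⁻⁶ Pa. That corresponds to a loss of roughly a few nanometres to a tenth of a micrometre per hour, even if no water recondenses. Your pixels are 1.56 μm wide and tracheid lumina are tens of micrometres across, so an imaging session would barely lower the ice surface. Freeze-drying at that scale would require a considerably warmer specimen.

The beam adds very little. Your dose amounts to about 50 ions per pixel, several hundred times or more below the usual static limit of 10¹² to 10¹³ ions/cm². Each impact disturbs a region only nanometres wide, and its heat dissipates long before the next pulse. The low-energy electrons used for charge compensation also produce negligible warming.

Yes, you can describe the maps as showing frozen, hydrated tissue, with coniferin in the lumina of differentiating tracheids. Giving the temperature and ion dose in your methods should answer your colleague's concern.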